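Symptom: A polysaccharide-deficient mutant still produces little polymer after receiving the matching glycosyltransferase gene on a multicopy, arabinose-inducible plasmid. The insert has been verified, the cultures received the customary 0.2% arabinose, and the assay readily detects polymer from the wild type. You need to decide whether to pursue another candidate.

Possible cause: Overproducing the enzyme can give the same defect as losing it. Induced cultures alone cannot distinguish the two.

Action: Test for rescue with no arabinose, and induce the same construct in the wild type. Include empty-vector versions of both strains. Start from uninduced precultures and leave out glucose, which represses useful leaky expression. Run zero and 0.2% arabinose, preferably with doses in between. Follow growth, since induction may delay it by hours, and measure polymer per unit of cell density at a comparable phase.

Interpretation: For each dose, calculate 100 × (C − M)/(W − M), where C is mutant plus gene, M is mutant plus vector and W is wild type plus vector. Consistent rescue without inducer is valid complementation. Failure means nothing at a dose where the gene impairs wild-type growth or production. If the wild type is unaffected and rescue is incomplete, add more inducer. If every dose fails, try one copy under the native promoter before changing candidates.

Limits: This warning rests on a single gene, and yours may require induction.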